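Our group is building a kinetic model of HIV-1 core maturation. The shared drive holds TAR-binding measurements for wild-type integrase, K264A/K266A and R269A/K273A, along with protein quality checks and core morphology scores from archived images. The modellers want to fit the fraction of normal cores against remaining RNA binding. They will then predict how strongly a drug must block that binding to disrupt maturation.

**Before releasing mutant data for modelling**

Measure INI1/SMARCB1 binding for every mutant in the fit. This host protein needs the same C-terminal domain (CTD) residues as TAR, and both double mutants impair the two interactions about equally. A fit against RNA alone would credit RNA with any effect of losing INI1.

1. Keep the folding, oligomerisation, catalysis and LEDGF checks. They detect other damage but miss this overlap. LEDGF, for example, binds elsewhere.

2. Purify His-SUMO-INI1(183–304), because the shorter 183–265 fragment binds poorly.

3. Run parallel Alpha assays of GST-CTD with this fragment and with biotinylated TAR. Select subsaturating concentrations from wild-type titrations, since saturation hides defects. Use about 100 mM NaCl, since 500 mM weakens RNA binding while sparing INI1 binding.

4. Record (mutant − background)/(wild type − background) for each partner, so that the losses can be compared. Include W235F, which keeps both interactions, and W235E, which loses both.

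5. Compete each partner against the other on wild-type CTD to check the overlap. Four-parameter fits should give similar IC50 values, and an unrelated stem-loop should compete little. Never enter these values as affinities, because they depend on the assay.

6. Confirm by full-length pull-down, then immunoblot equal amounts of stored virion lysate for INI1. Domains can behave differently from whole proteins, and the evidence for K264A/K266A covers only the isolated domain.

7. Label a mutant RNA-selective only if it loses RNA binding while INI1 binding remains near wild type, allowing for replicate variation and comparing with W235F. Expect neither double mutant to qualify.

8. If both interactions fall, label the model's input as disruption of the shared surface and withhold the RNA-specific drug threshold. A fit cannot separate two predictors that fall together. That threshold requires a separating mutant or independent evidence, and INI1 depletion will not suffice because it impairs particle production.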